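A hasty reader of single-cell genome data would take one normal-looking read as proof that a deletion is false, since every read from the affected chromosome ought to carry it. But alignment errors make some deletion reads look normal, and insisting on unanimity throws out many real deletions.

Similarly, when cultured neurons are silenced with an enzyme and marked with a fluorescent reporter, unmarked synapses are taken to be active. Yet the enzyme works at levels too low for the reporter to show, so silenced synapses slip into the controls. Both rules demand a sign that some real cases lack.

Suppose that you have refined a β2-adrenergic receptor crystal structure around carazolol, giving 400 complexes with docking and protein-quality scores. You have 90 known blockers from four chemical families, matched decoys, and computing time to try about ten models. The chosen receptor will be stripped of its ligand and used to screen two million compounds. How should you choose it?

It is tempting to demand a sign here too, namely the crystal pose with its salt bridge. A flipped ligand would then disqualify a pocket as a stray read disqualifies a deletion. But such a pocket can screen best, probably because only its empty shape is used, and that shape may suit other blockers. Meanwhile, a near-native model can lose to the unrefined crystal. Tolerating one stray read helps in sequencing, but a slightly looser pose cutoff would still exclude a flip, so drop pose and contact requirements altogether.

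1. Rank by an equally weighted sum of normalized docking and protein-quality scores, and keep about 25.
2. Encode their contacts as interaction fingerprints. Cluster by Jaccard distance, adjusting the cutoff from 0.6 to get a handful of groups.
3. Take each group's best scorer, including singletons and flipped poses.
4. Dock actives and decoys into these and the crystal, and compare early recovery by family.
5. Confirm on held-out actives, and keep the crystal if it wins.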